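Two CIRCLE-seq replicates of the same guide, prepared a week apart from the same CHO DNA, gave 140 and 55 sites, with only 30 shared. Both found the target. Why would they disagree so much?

Most likely you're randomly sampling weak sites near the detection limit, with one library shallower or less complex. Check in this order:

1. Rank sites by reads. If the strongest agree and unshared ones have few reads, it's sampling. Downsample to equal depth, and sequence more if the totals converge.
2. Compare circle yields, on-target reads and background. Poorer enrichment suggests leftover linear DNA or weak RNP, so repeat with fresh Plasmid-Safe, ATP and guide, using 250 ng of circles.
3. Look for unshared sites in repeats or the no-Cas9 control, since CHO assemblies invite mapping artifacts. Filter both runs identically.

If strong sites still disagree, run a third replicate. For validation in cells, start with the 30 shared sites plus any strong unshared ones.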